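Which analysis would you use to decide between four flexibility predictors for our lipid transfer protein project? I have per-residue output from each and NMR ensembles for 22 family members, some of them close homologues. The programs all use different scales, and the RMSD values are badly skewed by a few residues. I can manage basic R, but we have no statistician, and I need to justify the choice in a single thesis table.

I would calculate Spearman's correlation between each predictor and per-residue RMSD, separately for each protein. It uses ranks, which takes care of both the different scales and the extreme residues.

- Superimpose each ensemble on its ordered core, and compare the same residues for all four programs. Remove tags, and reverse any score where high means rigid.
- Add a baseline as a fifth predictor: PSIPRED secondary structure, scored helix = 1, strand = 2, coil = 3. Loops usually vary most, so merely finding them earns a positive correlation.
- Use cor(score, rmsd, method = "spearman") to get 22 correlations per predictor.
- Group close homologues, say above 70% identity, and average their correlations so that they count once.
- Compare predictors on those group values with friedman.test(), then paired Wilcoxon tests with Holm correction. Pooling residues would exaggerate significance, because neighbours are not independent.

Give each predictor one table row, showing median rho (about 0.7 is excellent), interquartile range, number of groups won, and median paired differences from the leader and the baseline with adjusted p-values. Put the numbers of proteins and groups in the caption.

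Repeat without the floppy termini, which are easy to predict and can flatter a program, and add that median as a final column. If you only need to locate the most flexible residues, ROC AUC for the top 20% of RMSD values is a good alternative.

With few groups, there may be no clear winner, or none that clearly beats the baseline. In that case, say so and choose among the leaders on coverage and ease of use.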